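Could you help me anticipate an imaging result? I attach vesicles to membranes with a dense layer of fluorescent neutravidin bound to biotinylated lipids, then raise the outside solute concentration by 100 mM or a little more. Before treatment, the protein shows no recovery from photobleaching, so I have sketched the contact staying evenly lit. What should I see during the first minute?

Redraw it with dark holes. The shock inflates water blisters between the membranes, and these stretch the bonds, driving them sideways far more strongly than the thermal motion that photobleaching measures. Even tightly packed bonds can move away intact. Crowding keeps the blisters small and near the edge, but they still lose essentially all their linker signal.

Record lipid and protein separately from the outset, match holes to domes, and total the background-subtracted protein fluorescence across the adhered area. If it holds steady after bleaching correction, that supports displacement. Do check, because evidence for this conservation is still modest.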